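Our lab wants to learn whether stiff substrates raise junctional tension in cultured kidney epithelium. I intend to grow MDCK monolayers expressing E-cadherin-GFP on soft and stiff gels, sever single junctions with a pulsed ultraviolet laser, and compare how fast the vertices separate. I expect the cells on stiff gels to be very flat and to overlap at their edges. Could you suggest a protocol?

Add a live nuclear label in a second colour to both conditions. In the fully elongated fly amnioserosa, junctions usually move toward a laser cut, while occasional outward movement accompanies cutting a nucleus below. That is an observed correlation and is untested in MDCK sheets, so treat it as a possibility to check in yours. A laser can damage material beyond its focal plane, and cadherin alone will not show what lay there. If flatter cells suffer more nuclear hits, you could mistake that difference for an effect of stiffness on tension.

1. Acquire both channels before and after each cut, starting with 0.3 µm z-steps.
2. Record whether a nucleus was struck before measuring any movement.
3. Measure vertex separation over a fixed interval. The fly timings, 0.8 s before and 4.8 s after cutting, are a starting point.
4. Image uncut regions on each gel to estimate drift.

Nuclear hits do not explain outward movement where the nuclei stay intact. Compare soft and stiff gels using those cuts alone, and report the number of excluded hits for each gel.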